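Anyone reading a half-hour trace might decide that horse neutrophils are weak. Their chemically triggered oxidative burst, recorded as light from whole blood, is actually still climbing, and peaks near 55 minutes. Several other mammals peak within about 15, and the reason for the difference is unknown.

Bacterial typing has a comparable hazard. Certain *Campylobacter fetus* isolates produce hydrogen sulfide so slowly that they test negative at the customary three days and positive at five. In each case, the observer's stopping time is mistaken for the specimen's limit.

**Worked case**

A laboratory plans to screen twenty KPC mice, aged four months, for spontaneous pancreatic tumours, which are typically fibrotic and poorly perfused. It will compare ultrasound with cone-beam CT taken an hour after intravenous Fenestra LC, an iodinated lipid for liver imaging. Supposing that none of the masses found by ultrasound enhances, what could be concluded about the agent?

The verdict rests on one prompt measurement of something slow to receive its supply. Under those conditions, "later" and "never" give identical readings. The unenhanced mass is equivalent to the still-rising trace or the three-day culture. The laboratory could conclude only that enhancement was undetectable at one hour, and calling the agent useless would throw away a way of seeing these tumours.

Fenestra LC in fact builds up in KPC tumours, by a route not yet understood. By 24 hours some regions approach liver in brightness while others remain as dim as kidney. At six days, enhancement persists and is strongest at the border. The laboratory should inject the supplier's dose a day before scanning and seek a mottled mass, separating it from liver and spleen by shape and position. No detection rate is established, so it should check these later scans against ultrasound.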